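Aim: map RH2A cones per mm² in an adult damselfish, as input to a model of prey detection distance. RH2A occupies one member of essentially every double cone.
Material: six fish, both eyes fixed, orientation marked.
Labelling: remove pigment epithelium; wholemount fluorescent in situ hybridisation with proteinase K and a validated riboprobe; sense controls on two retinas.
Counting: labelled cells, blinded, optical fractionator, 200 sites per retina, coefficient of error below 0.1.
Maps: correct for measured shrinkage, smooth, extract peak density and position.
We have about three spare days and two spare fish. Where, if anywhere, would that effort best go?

Clean sense controls and a coefficient of error below 0.1 would show that background is low and sampling is precise. Neither would show that every RH2A cone had been labelled, and the model needs an absolute density.

Where might cones go missing? Probe access and proteinase K digestion can vary across a wholemount. Thick regions may be underdigested, exposed photoreceptors may be damaged, and residual pigment may hide fluorescence. If labelling is weakest where the retina is thickest and the cones most crowded, the peak would be lowered or displaced, perhaps similarly in all six fish. Blinding deals with observer bias and the shrinkage correction with area, but neither restores an unlabelled cell.

Should the three days go into optimising digestion, then? That depends on what the label contributes. Since RH2A occupies one member of essentially every double cone, its density is effectively the density of double cones. These can ordinarily be recognised by shape in an unstained, cleared wholemount. Hybridisation therefore adds labour and a risk of undercounting to establish an identity that is already known.

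Could counting by shape mislead instead? Single cones are distinguishable from paired profiles in the regular mosaic, and patches torn away with the pigment epithelium show up as gaps. The rare double cone without RH2A would hardly matter, particularly as resolving power scales with the square root of density. The practical uncertainty is whether pairs can be resolved in the most crowded region of this fixed material.

I would spend the spare days on that, before any study retina meets proteinase K. Mount the spare retinas unstained, photoreceptor side up, and try counting double cones under differential interference contrast, including the densest area. If pairs are distinct, drop the hybridisation and map all six fish this way, scoring one RH2A cone per pair with the planned sampling and shrinkage correction. If pigment obscures them, use the remaining spare tissue to settle a bleaching and clearing step, then make the same count.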